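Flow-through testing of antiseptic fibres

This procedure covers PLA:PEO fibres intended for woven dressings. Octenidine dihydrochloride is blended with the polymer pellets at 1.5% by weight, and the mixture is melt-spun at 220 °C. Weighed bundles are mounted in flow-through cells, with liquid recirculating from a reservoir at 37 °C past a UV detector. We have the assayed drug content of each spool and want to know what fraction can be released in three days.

1. Heat some drug as in spinning, because this can leave it active but barely water-soluble. Circulating water could then greatly understate release.
2. Measure its solubility at 37 °C in 20 g Tween 20 plus 980 g water, the preferred starting medium. Check water too, since evidence for the effect is limited.
3. Circulate a volume of at least 3 × drug load / heated-drug solubility, so saturation cannot cap release.
4. Use matching standards and drug-free fibres, because Tween absorbs UV.
5. Run water and simulated wound fluid alongside, since surfactant probably overstates wound delivery.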